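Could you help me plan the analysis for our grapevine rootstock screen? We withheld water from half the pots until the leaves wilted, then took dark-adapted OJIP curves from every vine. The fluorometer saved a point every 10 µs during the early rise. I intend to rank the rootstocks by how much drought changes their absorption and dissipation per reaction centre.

Before ranking, allow for excitation sharing between photosystem II units. This connectivity slows the first part of the rise, making standard fluxes too low. It can fall sharply in wilted leaves, so your watered vines may be underestimated most, producing a false drought increase.

1. Export F50, F100 and F300 (times in µs), FJ (2 ms) and the peak, Fm. Compute the standard fluxes with F50 as the origin.
2. Find VJ = (FJ − F50)/(Fm − F50) and the observed early rise, W = (F100 − F50)/(FJ − F50).
3. Find the rise expected without sharing, WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5).
4. Calculate C = (WE − W)/[VJ × W × (1 − WE)]. Inspect curves giving negative or extreme values, since C is sensitive to noise.
5. Multiply every flux per centre by its own curve's 1 + C.
6. Compare connectivity, p = C/(C + VJ), between watering treatments, and report rankings with and without correction.

Flag any rootstock whose rank depends on the correction. The supporting evidence covers few species, so check these model estimates against chlorophyll content and CO₂ uptake per absorbed photon before discarding candidates.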